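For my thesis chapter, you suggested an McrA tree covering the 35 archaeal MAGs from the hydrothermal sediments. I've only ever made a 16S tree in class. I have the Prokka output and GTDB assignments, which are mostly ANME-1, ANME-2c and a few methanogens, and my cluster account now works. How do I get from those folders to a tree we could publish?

The workflow is much like your 16S tree, but with proteins.

1. Search each Prokka .faa file with hmmsearch, using Pfam PF02249 and PF02745 with `--cut_ga`, since product names can be unreliable. Put the MAG name in each header.
2. Keep proteins near the full 550 to 580 residues, setting aside those under about 400. Try tblastn on MAGs without hits, but expect some to lack the gene. An ANME-1 hit of about 460 residues lying apart from mcrBG may be a truncated second copy. Check for flanking XerC/XerD integrases, use tblastn to look for an unannotated mcrA fragment after mcrG, and label the tip as a probable second copy if you find both.
3. Add 50 to 100 references from GTDB genomes or NCBI, covering ANME groups and the main methanogen orders. Include divergent alkane-oxidizer homologues, such as those from Syntrophoarchaeum, in a first pass to identify odd hits.
4. Align with `mafft --localpair --maxiterate 1000`, inspect the result, and trim with `trimal -automated1`.
5. Submit `iqtree2 -s trimmed.faa -m MFP -B 1000 -alrt 1000 -T 4` as a cluster job.
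6. Display the tree in iTOL, coloured by GTDB assignment, marking nodes with ultrafast bootstrap of at least 95 and SH-aLRT of at least 80. Midpoint rooting is fine if you state it.

If a placement conflicts with GTDB, check that contig's binning before suggesting gene transfer. Save accessions and software versions as you go for your methods.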